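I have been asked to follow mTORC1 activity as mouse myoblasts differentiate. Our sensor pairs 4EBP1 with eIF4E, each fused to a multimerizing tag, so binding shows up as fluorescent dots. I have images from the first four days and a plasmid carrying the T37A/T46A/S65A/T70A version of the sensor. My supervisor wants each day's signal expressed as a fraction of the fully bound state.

Dividing by that mutant's signal could inflate every fraction. In these sensors it still gains dots when mTORC1 is inhibited, probably through other phosphorylation sites, so in fed cells it sits below the ceiling. I will instead change every serine and threonine in 4EBP1 to alanine. Replacing the RAIP docking motif with alanines is my less tested fallback. Findings differ between labs, and myoblasts may differ too, so I will compare both mutants with vehicle and Torin1 at matched expression. My reference must score equally high in both conditions.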